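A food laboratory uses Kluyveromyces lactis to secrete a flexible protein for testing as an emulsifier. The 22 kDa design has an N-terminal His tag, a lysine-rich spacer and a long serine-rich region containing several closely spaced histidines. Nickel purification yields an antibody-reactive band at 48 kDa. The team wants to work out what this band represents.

The lysine-rich spacer offers protease sites between the tag and everything else. A cut there shortens the chain, while O-mannosylation of the serines slows it. Since slowing can outweigh shortening, 48 kDa does not imply completeness. The released piece also keeps its clustered histidines, which probably can bind nickel even when unfolded, so capture does not imply a tag. Both intact and clipped chains could therefore give these data, and only their ends distinguish them. Determine the band's start by Edman degradation, blot for the tag, and require C-terminal evidence before calling it intact.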